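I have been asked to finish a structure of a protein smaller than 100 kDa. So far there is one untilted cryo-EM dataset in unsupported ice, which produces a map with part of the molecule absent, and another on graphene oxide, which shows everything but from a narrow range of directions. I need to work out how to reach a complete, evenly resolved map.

I should remove the dominant partial classes from the full unsupported stack, rejects included, and repeatedly reclassify the rest in 2D with more classes. The majority may be concealing intact molecules that 3D classification would separate less cleanly. I will keep complete, detailed classes, however rare, and merge them with the graphene oxide particles if their views are complementary. The evidence is thin, so I will check my intact fraction. Tilting costs signal but sometimes helps, making a 30–35° trial my fallback if views are still missing.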